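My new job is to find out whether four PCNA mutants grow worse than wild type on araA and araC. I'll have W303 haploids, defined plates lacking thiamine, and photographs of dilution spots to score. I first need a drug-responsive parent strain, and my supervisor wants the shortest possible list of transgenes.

Two will do: human adenosine kinase and human deoxycytidine kinase. With both, W303 responds to araA and araC on these plates. Copying an EdU strain would bring in hENT1 unnecessarily, because enough drug already enters and only needs activating.

I'll integrate the pair, then set my own doses by growing plain W303, the new parent and its Pol δ proofreading mutant for five days on DMSO and around 10–400 μM of each compound. The PCNA mutants will go on whichever dose holds back only the proofreading mutant, and on a stronger one too.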